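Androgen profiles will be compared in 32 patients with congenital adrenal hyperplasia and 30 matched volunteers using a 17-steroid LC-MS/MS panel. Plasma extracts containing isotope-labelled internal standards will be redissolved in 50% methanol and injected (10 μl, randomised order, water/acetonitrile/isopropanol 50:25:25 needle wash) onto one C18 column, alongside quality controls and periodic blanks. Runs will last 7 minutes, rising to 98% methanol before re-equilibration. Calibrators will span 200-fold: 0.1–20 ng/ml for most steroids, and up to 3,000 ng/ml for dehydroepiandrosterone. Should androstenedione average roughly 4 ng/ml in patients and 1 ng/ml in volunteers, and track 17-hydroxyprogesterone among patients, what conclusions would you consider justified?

Let's put the two means against the calibration range. Both 1 and 4 ng/ml sit comfortably within 0.1–20 ng/ml, and labelled standards should correct for differences in recovery and ionisation.

Could a concentrated sample contaminate the next injection? With a strong needle wash and a gradient reaching 98% methanol, we would roughly expect carryover of 0.1% or less. After a 20 ng/ml sample, that adds 0.02 ng/ml. Even 1% adds only 0.2 ng/ml, against a group difference of 3 ng/ml. Randomisation spreads any such error across both groups, so it would tend to narrow the gap slightly, and the blanks would reveal a substantial problem. The high dehydroepiandrosterone calibrator does not change this, because its residue would appear at its own retention time, apart from androstenedione.

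We should also consider that 17-hydroxyprogesterone can exceed 20 ng/ml considerably in these patients. Those samples need routine dilution and reassay, with a check on any low sample immediately following an extreme one. Saturation would flatten the upper end of the relationship, but it would be unlikely to create a correlation or alter the androstenedione comparison.

The pattern also makes physiological sense. In 21-hydroxylase deficiency, by far the commonest form, ACTH drive and the enzyme block raise 17-hydroxyprogesterone and divert steroid production towards androgens. We would expect the two markers to rise together.

We can conclude that androstenedione averages about four times higher in these patients than in matched volunteers, and that it covaries with 17-hydroxyprogesterone, consistent with adrenal androgen excess. This supports its use as a complementary marker of biochemical control. The means and correlation alone do not establish a diagnostic cutoff or the route of synthesis, but the group difference can be taken as real.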